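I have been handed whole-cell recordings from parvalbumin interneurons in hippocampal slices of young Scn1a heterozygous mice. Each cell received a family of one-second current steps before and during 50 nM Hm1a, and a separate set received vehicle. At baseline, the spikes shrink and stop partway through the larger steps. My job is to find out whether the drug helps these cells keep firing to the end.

Could step counts hide the effect? They can when a sodium channel activator mainly boosts near-threshold synaptic input, as it appears to in CA1 oriens interneurons and wild-type pyramidal cells. There I would fix a synaptic stimulus at 50% firing and look for a rise.

But these cells already fail during sustained depolarization, and that failure is what I am asked about. Long steps measure it directly. I will count spikes at matched currents, note when firing stops, and compare each cell's change with the vehicle group.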